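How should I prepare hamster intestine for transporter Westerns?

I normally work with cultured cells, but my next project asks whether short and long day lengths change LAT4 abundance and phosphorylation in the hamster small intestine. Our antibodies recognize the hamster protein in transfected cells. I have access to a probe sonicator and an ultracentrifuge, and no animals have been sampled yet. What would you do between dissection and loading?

Make your membranes from well-washed villi released with cold EDTA. Many protocols tell you to scrape and freeze the mucosa, but that can destroy your LAT4 signal, probably by crushing cells into mucus and digestive enzymes. Cleaning before lysis is worth the extra time, and in mice it still allows phosphorylation changes to be detected.

Use calcium- and magnesium-free PBS and stay at 0–4°C. Add protease and phosphatase inhibitors when collecting and lysing, and preferably alongside the EDTA.

1. Lay the gut open and ease off its contents with a coverslip tilted to 45°. The mucosa must stay in place.
2. Drop 1–2 cm lengths into 20 mL PBS. Shake vigorously for 10 seconds in each of three further 20 mL changes.
3. Turn slowly in PBS with 2 mM EDTA for 30 minutes, then drain.
4. Collect the liquid after five gentle inversions in 20 mL PBS, and again after 15 strong inversions in fresh PBS. Look for villi in both, and alter the force if few appear.
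5. Centrifuge for five minutes at 1,500 rpm (around 400 × g, depending on your rotor). Rinse the pellet in PBS at 1,000 rpm for three minutes and remove the supernatant.
6. Apply two five-second sonication pulses in 200 µL buffer (200 mM mannitol, 80 mM HEPES, 41 mM KOH, pH 7.5).
7. Remove debris at 2,000 × g for 15 minutes, then sediment membranes from the supernatant at around 100,000 × g for one hour.
8. Take them up in 30 µL buffer, snap-freeze and store at −80°C.
9. Let 15 µg stand in reducing Laemmli buffer for 20 minutes at room temperature before loading. Express phosphorylation as (phospho-LAT4/actin)/(total LAT4/actin).

The evidence is qualitative and comes from mice, so test one hamster first. A weak full-length band with smaller species beneath it suggests proteolysis. You will also need a different preparation if you later want to study crypts.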